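Dear student,

Even a small dose of clodronate liposomes, placed in a mouse's belly to eliminate local macrophages, destroys most of the liver's macrophages within a day. Anyone watching only the belly attributes both losses to one population.

Amyloid work has a similar trap. An inhibitor meant to stop protein clusters forming on fibrils also disarms clusters formed elsewhere, making the fibril route seem responsible for them. Each reagent reaches beyond its label and inflates its target's importance. That brings me to your plan.

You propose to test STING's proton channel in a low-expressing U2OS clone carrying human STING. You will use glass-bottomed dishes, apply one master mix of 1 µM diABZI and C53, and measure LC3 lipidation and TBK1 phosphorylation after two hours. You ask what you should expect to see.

Your intended casualty is the channel, and your bystander is STING's transport. C53 present from the start can leave STING stuck in pre-Golgi puncta, where it activates TBK1 but never reaches the main sites of lipidation. I expect phosphorylation without lipidation, which failed transport alone could explain.

Experience with this varies among labs, so image your master-mix condition too. For the real test, give diABZI alone and locate the peak of STING overlap with GM130, probably around 60 minutes. Add C53 then, before LC3 puncta appear, and harvest at two hours. Lipidation should still fall, but before crediting the pore, make sure confocal images show STING getting into and out of the Golgi.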